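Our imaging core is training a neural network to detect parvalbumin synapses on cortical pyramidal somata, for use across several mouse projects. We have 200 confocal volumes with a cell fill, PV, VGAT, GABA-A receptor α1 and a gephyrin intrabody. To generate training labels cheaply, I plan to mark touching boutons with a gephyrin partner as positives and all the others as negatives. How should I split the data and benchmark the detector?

Fix the labels first, because a test set built the same way would reward their errors. With a confocal intrabody, more than half of touching PV boutons may lack gephyrin signal. Some are bystanders, but around a fifth to a third of true somatic inhibitory synapses also lack it. Your network would learn to reject real synapses and prefer big boutons.

Have annotators outline PV/VGAT boutons on each soma with gephyrin concealed, using a permissive size cutoff. Label a bouton positive when α1 sits between it and that soma, with the distance limit chosen from shifted-channel controls. Afterwards, inspect all planes and store gephyrin status as a separate attribute. Withhold that channel from the synapse detector.

Split the data by animal, and report recall separately for small and large boutons, with and without gephyrin. Output appositions, confirmed synapses and the gephyrin-positive fraction for every cell.

Published findings are mixed and these proportions are uncertain, so verify a sample of gephyrin-negative contacts by array tomography or serial electron microscopy before releasing the model.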